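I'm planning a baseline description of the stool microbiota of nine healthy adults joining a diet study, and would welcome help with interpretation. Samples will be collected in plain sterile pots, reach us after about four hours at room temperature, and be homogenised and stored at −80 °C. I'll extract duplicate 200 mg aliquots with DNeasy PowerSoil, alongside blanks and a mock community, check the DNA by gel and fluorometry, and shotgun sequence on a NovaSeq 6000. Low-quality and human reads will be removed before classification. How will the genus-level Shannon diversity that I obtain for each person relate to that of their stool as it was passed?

Genus-level Shannon diversity depends mostly on the proportions of the common and moderately common genera, so what matters is whether any step moves those substantially.

The four hours at room temperature could let some organisms grow while others die. However, stool is already densely populated, its interior stays largely anoxic, and cooling slows the dominant anaerobes. Oxygen-sensitive cells at the surface may die, but their DNA generally persists for those few hours and will still be counted. Facultative organisms such as Escherichia could divide a few times, but they are usually scarce in healthy adults. As a rough illustration, a rise from 0.1% to 0.4% changes Shannon diversity by only about 0.01, against typical values of around 2 to 3 in natural log units. A meaningful distortion would need large changes in abundant genera, which are unlikely over this interval.

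Uneven recovery probably matters more. Tough Gram-positive cells can be under-extracted, and genera poorly represented in the database can go unassigned. PowerSoil's bead beating limits the first problem, and good reference coverage of the human gut limits the second. Your mock community will reveal any gross lysis bias, which agreement between duplicates cannot do. Some method-dependent offset will remain, perhaps a tenth or a few tenths of a unit, so it matters chiefly for ranking people with similar values or comparing across protocols.

You can expect each person's value to be a good approximation of the diversity of their stool as passed, with no appreciable systematic rise or fall caused by the wait. Clear differences between people should be preserved. I would go ahead as planned and keep the same handling, extraction and classification for the later diet samples.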